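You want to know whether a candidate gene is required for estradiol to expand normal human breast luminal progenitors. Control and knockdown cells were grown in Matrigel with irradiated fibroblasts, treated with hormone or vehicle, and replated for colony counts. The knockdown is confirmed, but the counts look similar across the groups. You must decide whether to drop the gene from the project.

**Likely cause.** The control cells may have had too little visible response for a knockdown to remove. Irradiated fibroblasts can nearly double progenitor frequency without any hormone, obscuring most of estradiol's roughly twofold effect. Recover that effect before judging the gene.

**Remedy.**

1. Determine input colony frequency separately for control and knockdown cells.
2. Leave the fibroblasts out. Seed 50,000 progenitors onto 50 µL of polymerized, phenol red-free, growth factor-reduced Matrigel per well in a 96-well plate. At this density they normally persist unaided.
3. Culture for a week in phenol red-free SF7 supplemented with 100 µg/mL bovine pituitary extract.
4. Withdraw the extract and treat both populations for another week with ethanol or 10 nM estradiol, each with and without 500 nM fulvestrant. Refeeding every two to three days is a practical, untested choice.
5. Dissociate all groups and run the same colony assay on feeders.
6. Calculate frequency as colonies / epithelial cells plated, then compare the estradiol-to-vehicle ratios of the two populations. For absolute expansion, use (final frequency × recovered cells) / (input frequency × seeded cells).

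**Interpretation.** A smaller ratio after knockdown is informative only if control cells show a clear gain that fulvestrant blocks. Vehicle values far above input point to continuing background stimulation. Fulvestrant values beneath vehicle may reflect estrogen in the matrix, but examine viability.

**Signaling check.** Hold additional established gels in phenol red-free medium with 5% charcoal-stripped serum for 48 hours. Apply estradiol or vehicle for 24 hours and quantify PGR, GREB1, H19 and ESR1 together. Consider another harvest after seven treatment days. PGR is ordinarily induced, but reports conflict, so do not fail a batch just because PGR and TFF1 stay level.

**Cautions.** The feeder explanation has modest support, may partly reflect density, and may not hold in every lab. Test it by adding 200,000 feeders to otherwise identical wells. Pilot feeder-free survival for knockdown cells, uncultured cells or lower densities.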